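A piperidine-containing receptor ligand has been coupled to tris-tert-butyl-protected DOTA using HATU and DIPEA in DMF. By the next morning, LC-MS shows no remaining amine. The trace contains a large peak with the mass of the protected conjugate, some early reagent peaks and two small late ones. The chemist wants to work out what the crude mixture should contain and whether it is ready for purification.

Start from what can react. With unprotected DOTA-p-nitrophenyl ester, three spare acids can carry nitrophenyl groups, giving masses of product + 121.02n, with n from 1 to 3. Those adducts revert to product in about 3 hours at 70 °C, so such mixtures are heated before HPLC.

Here, tert-butyl groups block all three acids, and HATU supplies no nitrophenyl group. Therefore n can only be zero, and the late peaks must be something else. Heating has nothing of this kind to recover. Work up the reaction, purify the protected conjugate and deprotect as usual.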